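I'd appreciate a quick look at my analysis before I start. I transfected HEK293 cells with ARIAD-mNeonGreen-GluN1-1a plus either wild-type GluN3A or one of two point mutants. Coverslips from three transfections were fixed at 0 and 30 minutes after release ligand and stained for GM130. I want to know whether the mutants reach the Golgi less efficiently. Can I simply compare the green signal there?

Yes, go ahead. Golgi measurements mislead when cargo travels to the surface without building up there, as GluN1/GluN2A can, and then you need surface staining at 60 minutes. Your partner subunit is GluN3A, and those receptors do concentrate in the Golgi by 30 minutes.

For every cell, subtract background and divide mean green intensity inside the GM130 mask by the mean outside it. Compare the rise from time zero between genotypes. Experience varies between groups, so confirm that your wild type rises before interpreting the mutants.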